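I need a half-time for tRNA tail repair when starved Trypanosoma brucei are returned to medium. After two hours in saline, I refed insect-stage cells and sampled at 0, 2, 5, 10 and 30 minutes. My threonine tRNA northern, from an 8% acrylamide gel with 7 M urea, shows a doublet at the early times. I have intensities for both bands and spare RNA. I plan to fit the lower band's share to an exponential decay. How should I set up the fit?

You probably need to fit the upper band. Under these conditions, CCA-less threonine tRNA runs above intact tRNA despite being three nucleotides shorter, so your plan would make repair look like tail loss.

Check the ends first. Deacylate some time-zero RNA and treat it with CCA-adding enzyme, CTP and ATP. The trimmed band should move down to the mature position. If tail sequencing and the refeeding pattern agree, calculate f = upper/(upper + lower). Fit f(t) = plateau + (f₀ − plateau)exp(−kt), check that the curve describes the points, and report ln(2)/k as the apparent half-time.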